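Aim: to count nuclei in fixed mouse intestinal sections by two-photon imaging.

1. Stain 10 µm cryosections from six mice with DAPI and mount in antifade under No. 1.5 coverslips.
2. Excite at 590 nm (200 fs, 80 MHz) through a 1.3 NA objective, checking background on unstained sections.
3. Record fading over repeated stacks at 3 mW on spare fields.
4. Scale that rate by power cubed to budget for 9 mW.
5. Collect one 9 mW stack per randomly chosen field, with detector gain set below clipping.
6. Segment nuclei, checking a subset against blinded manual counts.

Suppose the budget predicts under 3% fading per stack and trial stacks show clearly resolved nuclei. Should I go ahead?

Two photons at 590 nm deliver the energy of one at 295 nm, which is on the short side of DAPI's main absorption band but can still excite it. It can also excite tissue fluorescence, including tryptophan. The unstained sections test for that background, and the clearly resolved trial nuclei suggest that contrast is adequate.

The step I trust least is the extrapolation. Fading at 3 mW could be measured perfectly and still underpredict fading at 9 mW, because excited dye can absorb further photons and the exponent need not stay at three. Tripling the power multiplies the rate by 27 under the cubic assumption, by 81 at fourth order and by 243 at fifth. A prediction just under 3% could therefore mean roughly 9%, or roughly 25% in a pessimistic case.

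Would that give me a wrong count? Each field is imaged once, and the result is a number of objects. A well-resolved nucleus that dims by a tenth, or even a quarter, should remain detectable, and part of that loss comes after it has been recorded. A 10 µm section also limits both accumulated exposure and attenuation with depth. Manual counts would share any loss from nuclei that vanished completely, but that would require far heavier bleaching than these estimates suggest. The exponent would matter much more if I were measuring DNA content from brightness.

Photochemical DNA damage has no biological consequence in fixed tissue, and gross ablation should be obvious in the images. Merging of crowded crypt nuclei is a more realistic source of counting error, but the high aperture helps and the manual comparison addresses it directly.

I would go ahead as planned. The fading budget may be optimistic, but I am fairly confident that any plausible error in it poses little risk to nuclear counts from a single stack.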